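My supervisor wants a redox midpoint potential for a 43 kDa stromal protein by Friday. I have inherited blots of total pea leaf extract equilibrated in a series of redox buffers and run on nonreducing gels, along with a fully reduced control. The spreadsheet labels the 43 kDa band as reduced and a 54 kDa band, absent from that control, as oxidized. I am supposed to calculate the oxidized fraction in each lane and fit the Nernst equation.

Unreduced leaf extracts can give extra nonspecific antibody signal at the Rubisco large subunit, around 50–55 kDa. My "oxidized" column could therefore be Rubisco background, and even a smooth fit would say nothing about our protein. I will overlay the signal on the membrane's protein stain and withhold that band from the calculation if its position and shape match Rubisco. This behavior is not well established across antibodies, so I will test ours on unreduced, Rubisco-depleted extract. The fit must wait until I know that the band contains our protein.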